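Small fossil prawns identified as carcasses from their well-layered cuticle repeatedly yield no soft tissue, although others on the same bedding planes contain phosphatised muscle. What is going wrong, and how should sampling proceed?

The barren specimens are most likely moults. Layering alone does not identify even a probable carcass, because thin-shelled prawns can shed their cuticle with the endocuticle still laminated, fine inner laminae included. Classify by muscle instead. If it is routinely preserved on those planes, its absence from a well-exposed body points to a moult.

Recheck whole specimens under low-angle light and 365 nm UV, using one with muscle as a reference. In order of likelihood:

- Moults tend to be flat and empty, and are most convincing when the carapace is displaced or missing while the legs and abdomen remain articulated. Exclude these from soft-tissue sampling.
- Some may be carcasses that decayed without mineralising, since phosphatisation varies between individuals. Gut contents support this, but an in-place carapace can occur in either. Record them separately, leaving doubtful ones indeterminate.
- Muscle may be on the counterpart or beneath the cuticle. Inspect both halves and any broken edges before rejecting a specimen with relief.

For the next round, ignore layering and select articulated prawns with the carapace in place and a raised, pale or fluorescent abdominal fill. Sample the front abdominal segments, where muscle is bulkiest, avoiding acid and consolidants. Confirm fibres by SEM as well as calcium and phosphorus by EDS, because cuticle can also be phosphatic and fluoresce.

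Trial this on about five likely carcasses and five suspected moults. If convincing carcasses also prove empty, section one across the abdomen, then restrict sampling to specimens with visible muscle if that shows nothing.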